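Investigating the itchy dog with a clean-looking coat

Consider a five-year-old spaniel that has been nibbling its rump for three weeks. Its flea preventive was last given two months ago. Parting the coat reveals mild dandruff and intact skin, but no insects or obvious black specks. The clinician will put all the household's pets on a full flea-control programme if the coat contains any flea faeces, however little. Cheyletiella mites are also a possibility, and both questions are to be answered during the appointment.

Use a wet-paper test alongside microscopy. Mounting everything in oil seems economical, but in dogs the slide may miss close to half of the positives detectable by the two tests together. The losses occur mainly when only a speck or two is present. Such fragments probably escape notice among scale, whereas on damp paper their blood spreads into an obvious ring. Test even material that looks clean.

1. Stand the dog over a clean surface and brush its whole body vigorously with your fingertips. Keep bloody crusts out of the collection.
2. Pick out the hair and halve the debris while it is still dry, because the same material cannot serve both tests.
3. Sprinkle one half over white blotting paper, add three drops of water and allow ten minutes for drying.
4. During the wait, mount the remainder in liquid paraffin. With moderate light and the condenser lowered, scan the entire coverslip row by row at ×40 total magnification. Look for dark red, comma-shaped or round particles, and for mites and eggs.
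5. Tap the back of the paper to shed the debris, and examine it for reddish halos.
6. Report flea dirt as present if there is even one halo or one characteristic particle. Report "not detected" only when both tests are negative, and record mites from the slide.

Disagreement is to be expected, partly because a lone particle can land in only one half. When paper alone is positive, recheck the skin for scratches or bleeding. If the slide shows no mites and suspicion persists, collect more material. Where only one flea dirt test is possible in a dog, choose paper.

The supporting evidence is narrow and does not establish true sensitivity or cover dogs with extensive skin lesions. Some paper-only positives may be false. Logging both results will show what each test contributes in your own clinic.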